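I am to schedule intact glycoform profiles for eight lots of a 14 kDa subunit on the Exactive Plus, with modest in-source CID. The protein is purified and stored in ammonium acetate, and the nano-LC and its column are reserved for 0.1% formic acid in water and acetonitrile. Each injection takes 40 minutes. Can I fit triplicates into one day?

The count depends on whether I can trust the source to deliver clean ions, or need development runs first. Tenacious additives can ride through an activation stage, whatever its setting suggests. With TFA on this instrument, about 30% adducts can survive even 100 V, splitting peaks and imitating glycoforms. It then takes the collision cell at 10 eV to reach about 3%, and a complete change to difluoroacetic acid as well to nearly eliminate them.

All of that requires TFA to reach the spray. Neither my sample nor this LC supplies any, so there are no such adducts to strip, and I have no reason to alter the method.

Twenty-four injections take 16 hours, and four blanks bring that to under 19. I'll book one day, randomise the lots and keep the usual source setting.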